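Dear student,

A quick look at yeast given mating pheromone plus sorbitol suggests that each cell answers only one signal. In fact the combination kills many, for unknown reasons, and the dead stop making fluorescent reporters and can glow red. Survivors can answer both.

Yeast can also seem better at reducing added heme than they are. Recover the heme with the customary strong pyridine solution and the reduced signal creeps upward, probably because injured cells spill reductants. In both cases a familiar treatment does damage that reads as biology.

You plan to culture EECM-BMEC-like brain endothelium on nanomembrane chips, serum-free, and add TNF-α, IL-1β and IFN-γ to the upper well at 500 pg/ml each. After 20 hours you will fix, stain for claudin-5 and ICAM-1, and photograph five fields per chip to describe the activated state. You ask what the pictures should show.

You too are applying a combination whose safety for these cells is assumed, and cells that succumb will shape the picture. Your cytokines stand where the sorbitol mixture and pyridine stood, and broken claudin-5 outlines will be your misleading signal. Expect holes and fewer nuclei, easily misread as junctional remodelling or rough staining.

Unlike dead yeast, missing endothelium can't just be excluded from analysis, since you need a continuous sheet. These monolayers lose cells at 50 to 100 pg/ml each, and most barriers give way at 25, though we don't know why. Run 0, 1, 10, 25, 50 and 100 pg/ml, and examine every membrane from edge to edge before fixing. Count nuclei alongside ICAM-1, and look for your activated, unbroken layer around 10 pg/ml.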